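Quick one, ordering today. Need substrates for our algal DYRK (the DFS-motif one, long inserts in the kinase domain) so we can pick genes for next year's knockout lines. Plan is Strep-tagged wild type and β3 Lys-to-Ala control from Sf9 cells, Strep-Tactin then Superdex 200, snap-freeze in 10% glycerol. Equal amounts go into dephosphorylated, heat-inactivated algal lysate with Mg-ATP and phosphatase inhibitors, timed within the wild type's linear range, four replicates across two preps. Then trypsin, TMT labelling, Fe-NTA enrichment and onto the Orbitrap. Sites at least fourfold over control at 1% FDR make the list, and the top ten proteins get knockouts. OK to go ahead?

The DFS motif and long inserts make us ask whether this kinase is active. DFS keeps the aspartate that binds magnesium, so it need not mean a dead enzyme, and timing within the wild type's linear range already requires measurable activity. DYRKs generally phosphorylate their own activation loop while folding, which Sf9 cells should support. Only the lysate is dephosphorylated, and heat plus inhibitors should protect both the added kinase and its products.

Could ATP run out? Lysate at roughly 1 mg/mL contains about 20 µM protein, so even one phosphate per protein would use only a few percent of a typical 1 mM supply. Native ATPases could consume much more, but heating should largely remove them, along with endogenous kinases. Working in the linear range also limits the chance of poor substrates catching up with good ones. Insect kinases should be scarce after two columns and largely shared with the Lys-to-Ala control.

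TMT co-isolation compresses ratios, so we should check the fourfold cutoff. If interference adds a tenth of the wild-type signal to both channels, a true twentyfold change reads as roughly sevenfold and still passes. But a twentyfold change requires a control with no more than a twentieth of the wild type's activity. How much could the mutant keep before the screen fails? In the linear range, a quarter of wild-type activity caps every true ratio at fourfold, and with that much interference about a sixth is enough. A half-active control would hold even the best substrates to twofold.

Do we know that this mutant is below that limit? Losing the β3 lysine cripples most kinases, but that expectation comes from conventional active sites. The lysine positions ATP's phosphates alongside the magnesium-binding motif, which here is DFS, in a domain that also carries long inserts. An unusual site may depend less on the lysine, and nothing in the plan measures that. The mutant may prove dead, but if it doesn't, real substrates would all miss the cutoff together, and we would learn it only after paying for the mass spectrometry.

Order today, but add a catalytic-loop Asp-to-Asn mutant and an activation-loop Tyr-to-Phe mutant. Before the lysate screen, assay all three mutants against wild type at equal amounts on a generic substrate, with a mock purification as background. Use as the control a well-behaved mutant that measures near the mock, ideally under about 5% of wild type.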